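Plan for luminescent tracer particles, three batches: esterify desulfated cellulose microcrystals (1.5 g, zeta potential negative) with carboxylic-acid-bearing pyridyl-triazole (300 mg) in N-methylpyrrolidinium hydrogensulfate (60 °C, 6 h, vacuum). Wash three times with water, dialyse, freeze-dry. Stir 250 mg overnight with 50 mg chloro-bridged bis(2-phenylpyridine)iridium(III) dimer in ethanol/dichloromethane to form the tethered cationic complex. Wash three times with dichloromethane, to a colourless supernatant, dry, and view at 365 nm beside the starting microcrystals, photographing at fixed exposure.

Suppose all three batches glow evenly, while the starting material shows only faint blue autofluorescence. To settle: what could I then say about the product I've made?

I want to know whether anything besides a tethered complex could survive these steps and glow. The cellulose itself is an unlikely source. Warm acidic solvent might alter its autofluorescence, but should hardly mimic bright iridium emission. Leftover dimer is also a weak candidate, since it is neutral, soluble in dichloromethane and poorly emissive.

The ligand worries me more. The ionic liquid promotes esterification, but conversion on solid cellulose is probably low, and adding water can deposit unreacted aromatic ligand on the particles. Dialysis will remove much of it, though adsorbed or precipitated material leaves slowly. Freeze-drying then packs the remainder into aggregates. When I add the dimer, that ligand forms essentially the same luminescent cation as the esterified ligand does.

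Would my washes remove it? The cellulose is still negatively charged, so it can hold the cation as a counterion. Dichloromethane barely swells cellulose, competes poorly for hydrogen bonds and supplies no ions for exchange. A colourless supernatant therefore tells me only that this solvent has stopped extracting anything.

How much carryover would matter? Each 250 mg portion has seen about 50 mg of ligand. Retaining just 1% leaves roughly 2 µmol, enough to bind around 0.15% iridium by weight, which should glow readily. That is a plausible carryover, and it would look even and recur in all three batches.

So I could say that I have reproducibly made luminescent cellulose, very probably carrying an iridium complex, but not that the complex is covalently tethered. I would run the procedure with a ligand lacking the acid group, and also mix unesterified cellulose with preformed complex. I expect some glow to survive dichloromethane in that adsorption control. I would then extract controls and product with salt-containing methanol or DMSO and measure retained iridium. Retention only in the product, ideally with an ester infrared band, would support tethering. Until then, I can't assume the label will stay with the tracer.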